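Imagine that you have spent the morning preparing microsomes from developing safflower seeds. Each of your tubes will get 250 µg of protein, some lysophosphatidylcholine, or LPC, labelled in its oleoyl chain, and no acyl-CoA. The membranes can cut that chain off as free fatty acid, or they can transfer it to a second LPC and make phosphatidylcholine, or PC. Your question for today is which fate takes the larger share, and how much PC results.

Most of you would add plenty of substrate. But the dose can choose the winner. Near the natural LPC level, expect transacylation to dominate in these membranes. With a large excess, you may see mostly fatty acid and conclude that transacylation hardly happens.

So begin by finding out how much LPC is already there. Extract some membranes, separate the lipids by TLC, and measure the LPC band as methyl esters by gas chromatography with an internal standard. Safflower runs at around 14 nmol per mg, which would put 3.5 nmol in your tube. Call that E. Your addition, A, should equal it or fall just short, say 3 nmol. If you need more counts, use hotter LPC.

Next, take time points over about 15 minutes at 30 degrees. Also try half, one, two and five times E. The evidence for the switch is sparse, and we know neither its cause nor where it starts.

Run your plate halfway in chloroform, methanol, acetic acid and water at 90:15:10:3. Dry it, then run it fully in heptane, diethyl ether and acetic acid at 70:30:1. Now you can count diacylglycerol, which probably comes from your new PC. Leave it out and you could miss about a third of the transacylation label.

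Add PC and diacylglycerol counts to get T, and call the fatty acid counts H. Your share is T/(T + H). For amounts, remember that the membranes diluted your label. Multiply the stock specific activity by A/(A + E) to get S. Provided the two pools mix and react alike, PC formed is about T/(2S). Forget the dilution and you will be roughly twofold low.

Finally, digest the PC with phospholipase A2. Similar labelling at both positions supports transacylation, whereas about nine tenths at sn-1 points to leftover acyl-CoA. Choline-labelled LPC should give labelled PC and glycerophosphocholine, and labelled phosphocholine would suggest that phospholipase C is making diacylglycerol. You now have partitioning in a tube, which establishes neither maximal rates nor flux in a living seed.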